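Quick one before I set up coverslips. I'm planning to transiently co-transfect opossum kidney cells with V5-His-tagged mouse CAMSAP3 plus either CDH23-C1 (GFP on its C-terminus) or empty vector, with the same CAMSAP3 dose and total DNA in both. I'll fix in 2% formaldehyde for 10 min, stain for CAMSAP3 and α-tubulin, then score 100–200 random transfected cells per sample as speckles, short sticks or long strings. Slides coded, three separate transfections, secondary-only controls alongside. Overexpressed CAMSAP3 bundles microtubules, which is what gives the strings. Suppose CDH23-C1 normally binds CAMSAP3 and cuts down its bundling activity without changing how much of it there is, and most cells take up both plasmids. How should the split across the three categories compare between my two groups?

Let's follow CAMSAP3 from plasmid to score. We give both groups the same dose, and your premise keeps the protein level equal, so fewer strings wouldn't just reflect weaker expression. When CDH23-C1 binds and reduces bundling, that CAMSAP3 has to go somewhere, most likely into shorter stretches, puncta or a diffuse pool.

Could we lose those cells from the count? That would require inhibited cells to become too faint to recognise as transfected. Formaldehyde fixation without pre-extraction retains much of the soluble protein, and overexpressed CAMSAP3 should remain visible. Ten minutes at 2% may preserve fine microtubules imperfectly, but bundles are robust and both groups get the same treatment.

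Could the GFP stop CDH23-C1 from acting? A C-terminal fusion can mask its PDZ-binding motif, but that matters only if CAMSAP3 binding depends on that free end. CAMSAP3 isn't a PDZ protein, so we have no particular reason to expect this.

Finally, we pick cells by CAMSAP3 staining in both groups. Some will lack CDH23-C1 and look like controls, but with most taking up both plasmids, they only dilute the difference modestly.

We should therefore see a smaller share of long strings with CDH23-C1, and a larger combined share of speckles and short sticks, than with empty vector. Speckles should rise, while sticks alone could go either way, since they gain cells from the string category and lose cells to speckles. Some strings will persist where CAMSAP3 is high relative to CDH23-C1. Go ahead with the coverslips.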